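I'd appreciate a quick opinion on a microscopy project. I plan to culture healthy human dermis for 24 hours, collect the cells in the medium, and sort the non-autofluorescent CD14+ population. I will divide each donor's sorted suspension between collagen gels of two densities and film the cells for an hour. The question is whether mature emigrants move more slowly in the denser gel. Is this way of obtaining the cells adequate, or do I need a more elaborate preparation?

Your preparation is adequate. Collecting cells by migration causes trouble when they are compared with all the CD14+ cells from a digest. Emigrants from healthy dermis can be essentially the CD1c+ subset, whereas a digest also contains CD1c− macrophage-like cells, and the difference can be mistaken for maturation. Labs report different outcomes on this, so anyone making that comparison should check which subsets leave their own tissue.

Both of your gels receive cells from one suspension, and your question concerns only emigrants. Whatever mixture crawls out will be the starting mixture at both densities. A digest would add cells that you are not asking about.

Harvest at 24 hours and sort as planned. Mix the suspension well before dividing it, seed equal numbers, and keep the medium, temperature and delay before filming the same. Apply identical tracking rules to both gels, and compare speeds within each donor. Describe the result as applying to CD14+ dermal emigrants, and go ahead with migration alone.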